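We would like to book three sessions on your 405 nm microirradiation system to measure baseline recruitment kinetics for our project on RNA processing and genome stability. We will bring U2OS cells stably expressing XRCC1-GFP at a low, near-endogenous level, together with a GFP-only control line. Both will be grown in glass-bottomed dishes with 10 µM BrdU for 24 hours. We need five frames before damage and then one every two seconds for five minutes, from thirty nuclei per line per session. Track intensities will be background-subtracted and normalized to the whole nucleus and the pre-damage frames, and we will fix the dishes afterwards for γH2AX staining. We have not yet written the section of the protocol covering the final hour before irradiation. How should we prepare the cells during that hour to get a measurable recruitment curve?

Your cells will already be sensitized when that hour begins. After 24 hours in BrdU, most cycling U2OS cells will have incorporated it, and focused 405 nm light should produce plenty of the single-strand breaks that recruit XRCC1.

I ask myself first whether low expression calls for extra help, such as a brief Hoechst incubation. I don't think it does. XRCC1 accumulates strongly within seconds to a minute, and a small unbound pool tends to make the track stand out. Hoechst would add a second source of photochemical damage, with a risk of saturating recruitment or delaying release. It also binds DNA and can disturb topoisomerase activity and transcription, which is an unwelcome change to the baseline of an RNA processing project. We can find the nuclei by GFP and transmitted light, so we don't need it for targeting either.

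I also wonder whether bleaching or a nonspecific change at the track could distort the curve. Your whole-nucleus normalization handles general imaging losses, and the GFP-only line will reveal local bleaching or nonspecific accumulation. The γH2AX staining will provide separate evidence of damage. None of these concerns requires another treatment.

That leaves the physical condition of the dish. Recruitment depends on enzyme activity, so shifts in temperature or pH can change its rate, and a dish that is still warming tends to drift out of focus. Removing serum would introduce a stress of its own, while phenol red can reduce the contrast of a dim signal. I am confident that a quiet hour in complete imaging medium is enough, although the laser dose will need setting for your cells.

About an hour beforehand, rinse off the BrdU medium and replace it with prewarmed, phenol red-free medium containing your usual serum, with no Hoechst or other added sensitizer. The incorporated BrdU will stay in the DNA. Keep the dish shielded from light, and let it spend the last twenty to thirty minutes on the stage at 37°C with 5% CO₂. At the first session, we will use a few spare nuclei to find the lowest power that gives a clear track, then keep that setting for all three.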